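Anyone used to making blood from human stem cells would expect to harvest progenitors around day twelve. In one dog cell protocol, however, they peak around day seven and can be gone by day nine. Nobody knows whether species or method explains this. When a population is temporary, arriving late looks just like failing to produce it.

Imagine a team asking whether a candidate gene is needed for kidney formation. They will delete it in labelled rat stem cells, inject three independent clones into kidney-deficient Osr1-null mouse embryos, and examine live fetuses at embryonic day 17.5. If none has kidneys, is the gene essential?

This verdict likewise depends on something still being there at harvest. The short-lived population is now the rescued embryos, which die outright. Kidney rescue takes roughly 30–40% rat cells, measured in the tail, and embryos with that share do not last beyond about day 14.5. Even unedited cells would appear to fail, so a dispensable gene could be declared essential.

The team should collect on day 13.5, include unedited donor cells, and plot kidney number against tail contribution. Missing kidneys implicate the gene only where mutant cells reach levels at which controls succeed. Any later role in nephron development can be tested by culturing the kidneys for five to seven days.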